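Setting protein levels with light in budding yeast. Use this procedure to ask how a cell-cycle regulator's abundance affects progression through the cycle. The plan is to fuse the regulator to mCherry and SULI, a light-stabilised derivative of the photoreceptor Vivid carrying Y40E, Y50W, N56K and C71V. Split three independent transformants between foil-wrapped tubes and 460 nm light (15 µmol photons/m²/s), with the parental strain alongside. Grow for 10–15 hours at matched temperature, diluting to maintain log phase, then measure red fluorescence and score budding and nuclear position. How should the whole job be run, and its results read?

Start at synthesis: tag the sole copy, since untagged regulator would escape control. The fusion then folds, reaches its partners, and accumulates in light or is cleared in darkness. Native turnover continues, so check that lit cells tolerate the tag.

Light could also pair the fusion through Vivid, changing activity independently of abundance. N56K and C71V favour that dimer, but Y40E disrupts the N-terminal contact it needs. A substantial fraction would have to pair to matter, which is unlikely with that substitution. Blue light can stress yeast too, but your roughly 0.4 mW/cm² is mild, and the parent controls for it.

At readout, immature mCherry goes uncounted and cleaved mCherry could outlast the regulator, so confirm full-length protein once by blot.

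Run it as planned for 10–15 hours, keeping cultures dilute and handling dark tubes under red light. Harvest promptly, subtract parental fluorescence, and use a DNA stain to score nuclei. Expect more fusion in light. More unbudded cells indicate G1 delay, large buds with one nucleus indicate delay before anaphase, and large buds with separated nuclei indicate delayed exit or division. Use doubling times to convert fractions into approximate durations. A shift shared by the transformants and absent from the parent can be read as an effect of abundance.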